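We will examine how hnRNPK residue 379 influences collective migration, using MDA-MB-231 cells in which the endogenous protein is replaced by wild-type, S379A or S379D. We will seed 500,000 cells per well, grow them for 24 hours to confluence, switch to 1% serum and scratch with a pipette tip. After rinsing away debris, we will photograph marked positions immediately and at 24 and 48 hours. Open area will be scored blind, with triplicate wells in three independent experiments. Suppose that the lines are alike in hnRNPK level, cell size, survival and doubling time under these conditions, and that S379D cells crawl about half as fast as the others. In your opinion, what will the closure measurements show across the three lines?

I start with what fills the gap: cells crawling in, plus cells produced by division. Low serum will not necessarily stop MDA-MB-231 cells dividing, but the lines match in doubling time, size and survival. Does that contribution really cancel? Not exactly, because a shared addition to closure can pull the ratio between lines towards one. To erase a twofold speed difference, though, division would have to dominate gap filling. That is unlikely for such motile cells in 1% serum, particularly on the first day, and their daughters still have to crawl into the space.

I also wonder about the ceiling on closure. Once the faster lines have filled the gap, they stop scoring while S379D catches up. As a rough estimate, edges advancing at 10 to 15 µm per hour would cover 500 to 700 µm in a day, comparable to a pipette scratch. The controls could therefore be nearly closed at 24 hours, but cells moving half as fast should still leave an obvious gap. Losing the difference altogether would take an unusually narrow scratch, which the initial photographs would reveal.

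I expect wild-type and S379A to close at about the same rate, with S379D clearly slower. At 24 hours, S379D should have covered roughly half to two-thirds as much area as the others. By 48 hours, wild-type and S379A will probably be closed or nearly so, while S379D retains a smaller gap or is catching up. The 24-hour measurement should best reflect its migration defect.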